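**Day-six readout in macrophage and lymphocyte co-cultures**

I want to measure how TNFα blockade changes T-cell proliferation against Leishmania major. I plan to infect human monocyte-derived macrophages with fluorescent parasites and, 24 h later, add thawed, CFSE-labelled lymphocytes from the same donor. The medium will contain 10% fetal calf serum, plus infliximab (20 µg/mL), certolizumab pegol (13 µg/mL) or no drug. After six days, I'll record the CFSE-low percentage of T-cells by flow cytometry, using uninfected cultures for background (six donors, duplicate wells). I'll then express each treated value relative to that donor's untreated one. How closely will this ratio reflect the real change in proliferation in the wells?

I'll first check whether the drugs run out. Each supplies roughly 150–300 nM of binding sites against probably less than 1 nM TNFα, and both are stable over days, so blockade should last.

Could killing masquerade as reduced division? To halve the signal, it would have to remove about half the responding T-cells or many of their presenting macrophages. Certolizumab has no Fc, and infliximab has little help from complement in 10% calf serum, especially if heat-inactivated. With membrane TNFα also sparse and transient, I think death on that scale is unlikely, and a viability dye with counting beads would reveal it.

Then I wonder whether the percentage saturates, since daughter cells also enlarge the denominator. If roughly 1% of T-cells divide four or five times, about 15–25% end up CFSE-low. Starting from 20%, halving the divided cells gives 10 out of 90, or 11%, for a ratio of 0.56 instead of 0.50. Compression only becomes substantial with strong responses, such as 60%, where the same halving reads as 0.71.

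I therefore expect the ratio to track the change in divided-cell yield reasonably well, understating it slightly. I would subtract each treatment's uninfected background first and use absolute counts for very strong responders. The ratio won't distinguish fewer responding cells from fewer divisions per cell.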